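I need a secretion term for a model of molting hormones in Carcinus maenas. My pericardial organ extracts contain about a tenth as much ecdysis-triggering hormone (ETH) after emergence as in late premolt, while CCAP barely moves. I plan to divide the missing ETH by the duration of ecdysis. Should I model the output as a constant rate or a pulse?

First establish that each extracted organ included its anterior and posterior bars. These hold most of the ETH and tear away easily around the molt, when the tissue is fragile and nearly transparent. Leaving them behind can mimic about 95% depletion, enough to explain your entire difference. CCAP runs throughout the organ, so it can stay steady despite that loss. A recovery control has to sit where ETH sits.

If you have dissection photographs, score the bars without seeing the assay values, exclude incomplete organs, and report exclusions by stage. Otherwise, collect verified intact organs immediately before and after ecdysis, and derive no secretion term from the existing extracts.

Get the time course from closely staged hemolymph samples, confirming that the immunoreactivity co-elutes with synthetic ETH on HPLC. Expect a transient peak of roughly 2 nM shortly before emergence ends. Multiplying nM by hemolymph volume in ml gives circulating pmol, which shows whether stores could supply that peak. Fitting a secretion rate also requires an estimate of clearance.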